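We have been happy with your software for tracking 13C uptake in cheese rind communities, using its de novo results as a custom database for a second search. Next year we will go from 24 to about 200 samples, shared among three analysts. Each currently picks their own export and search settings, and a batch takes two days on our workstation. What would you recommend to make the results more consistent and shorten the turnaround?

I'd put all three analysts on one scripted pipeline with fixed settings and a shared, versioned database.

1. Agree on one export rule and search configuration. For high-resolution data, start with 10 ppm precursor and 0.02 Da fragment tolerances, trypsin with two missed cleavages (leaving de novo peptides uncleaved), fixed carbamidomethylation, variable methionine oxidation and 1% peptide FDR.
2. Filter the export strictly, since wrong same-mass variants can displace correct peptides in ways later filtering cannot undo. Casanovo's starting cutoff is 0.99, but scores differ between tools. Search your existing 24 samples afresh at several cutoffs and choose the one giving the most replicated labeled peptides matching plausible rind organisms.
3. Build the database from representative samples, preferably unlabeled, covering each cheese and ripening stage. Remove duplicates, add rind genomes, milk proteins and contaminants, then freeze it. Rebuilding per batch is worthwhile only if communities differ greatly, and then needs a final common search.
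4. Time each stage before buying hardware. Slow neural de novo sequencing calls for a GPU, while slow searches benefit from a smaller database, more cores and a local SSD. A cluster is better if samples arrive all at once.
5. Process files automatically as they are acquired, using Snakemake or Nextflow, and retain intermediate results so that only changed steps rerun.
6. Include a pooled reference and an unlabeled control in each batch, and spread treatments across analysts and batches.

Before scaling up, have everyone process the same three files. Their peptide lists and labeling calls should match.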